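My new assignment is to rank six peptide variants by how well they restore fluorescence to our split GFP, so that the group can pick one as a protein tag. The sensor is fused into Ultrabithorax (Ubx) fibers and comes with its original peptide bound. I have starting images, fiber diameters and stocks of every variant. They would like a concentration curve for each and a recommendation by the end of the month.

Ordinarily I would strip in dilute acid buffer, neutralize and start titrating, but that could make all six variants look useless. Once the pocket empties, its negative rim seems to cling to positively charged Ubx. Flat curves would then reflect blocked sensors and tell me nothing about the variants.

The ranking therefore depends on having high salt during both stripping and refolding. I will strip in 100 mM glycine-HCl, pH 2.0, and wash three times in 100 mM sodium phosphate, pH 8.0, with 1.25 M NaCl in both solutions. About 1.0–1.25 M should screen the attraction. At 0.5 M I would expect little rebinding, and at 1.5 M background could hide the differences.

That range is only lightly tested, so I will first confirm that 120 µM original peptide overnight gives clearly more signal than buffer alone. Only then will I titrate the variants on separate fibers, normalizing to diameter, blue dityrosine fluorescence and untreated fibers. I also need to measure the detection limit before interpreting any weak response.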